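Leaf reflectance indices are designed to estimate water content without harming the plant. In wheat, some make the lower face seem wetter than the upper, although a leaf has only one bulk water content. Tissue structure or composition probably alters the same infrared wavelengths.

Benchmarks for protein interaction software are designed to reward the discovery of binding partners. Because proteins bind themselves much more often than they bind a random other protein, a program can climb the rankings by nominating self-pairs. In each case, there is more than one route to a high value.

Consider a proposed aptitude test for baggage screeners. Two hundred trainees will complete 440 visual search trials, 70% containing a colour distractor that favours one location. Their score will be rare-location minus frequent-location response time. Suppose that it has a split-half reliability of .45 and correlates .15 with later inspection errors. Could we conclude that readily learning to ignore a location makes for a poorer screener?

Here too a high value has two possible sources, and people well supplied with the unintended one will be credited with the other. What structure probably adds to the leaf index, and self-pairs add to the benchmark, attentional capture adds to this score. Strongly captured trainees have more to suppress. If capture correlates .30 with errors, that alone could produce roughly the supposed .15, and learning would be blamed for distractibility.

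One can keep to a single leaf face or delete self-pairs, but capture is part of every trainee's suppression score and must be estimated. Use the distractor-absent trials, defining capture as rare-location minus absent response time. Fit all three conditions and inspection errors hierarchically, and obtain the partial correlation given capture. Next, because a few extreme trainees may account for the .45, flag bivariate outliers by minimum covariance determinant distances, with a preset squared cutoff of 13.8. Report reliability and correlations with and without them. If adjustment removes the association, state that the test cannot distinguish learning from distractibility.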